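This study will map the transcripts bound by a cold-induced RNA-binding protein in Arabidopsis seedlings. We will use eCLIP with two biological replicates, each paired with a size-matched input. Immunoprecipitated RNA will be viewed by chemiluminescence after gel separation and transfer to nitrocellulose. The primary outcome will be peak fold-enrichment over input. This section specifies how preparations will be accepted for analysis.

Acceptance will rest on a paired comparison, because label on nitrocellulose need not all depend on crosslinking. Some products show signal from non-crosslinked human HepG2 and K562 immunoprecipitates, usually near 10% of the crosslinked level. We will not presume that figure for seedlings.

Equal masses of irradiated and unirradiated tissue will be immunoprecipitated, ligated to pCp-biotin instead of the RNA adapter, and blotted together on the study membrane. We will calculate R as unirradiated signal divided by irradiated signal, both measured in the excision window. This will be repeated after any change of membrane.

If R exceeds about 0.2, a working threshold that has not been validated, additional libraries will be prepared on a lower-background product. We will assess whether agreement between products, for both fold-enrichments and significant peaks, is similar to agreement between replicates on one product.

Visible control signal will not itself justify exclusion, as it generally has little effect on input-normalized profiles in the human lines. Preparations will be accepted when the control is faint beside a clear irradiated signal, or when profiles agree across products.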